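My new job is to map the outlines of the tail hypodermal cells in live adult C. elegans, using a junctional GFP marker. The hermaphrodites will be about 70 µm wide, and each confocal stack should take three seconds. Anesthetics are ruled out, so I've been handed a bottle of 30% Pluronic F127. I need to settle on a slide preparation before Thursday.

Embedding alone would scramble my outlines, because adults keep crawling in the set gel. The mid-body travels around 100 µm in five seconds, and 40 µm spacers still permit about 25. Pressing the coverslip onto a single layer of 30 µm beads in cold F127, then letting it set, brings mid-body and tail movement to 1–2 µm, though the nose stays active. Since labs' findings differ, I'll take quick time-lapses with and without compression and compare movement per stack against my closest junctions. Thursday's plan is gel, 30 µm beads and ten-minute sessions.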